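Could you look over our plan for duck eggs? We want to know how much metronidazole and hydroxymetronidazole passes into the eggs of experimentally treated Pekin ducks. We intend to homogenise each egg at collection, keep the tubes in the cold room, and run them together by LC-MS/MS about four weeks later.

Put those tubes at −20 °C straight after homogenising, and analyse them within a month. In homogenised egg from dosed hens, that keeps both compounds stable, whereas a month at 4 °C typically removes over half the drug and about three quarters of the metabolite. Low residues can vanish altogether. Rates in duck egg may differ, so assay a few samples on collection day and again after frozen storage to confirm that they hold. If any tube spends weeks in the cold room, report a positive as a minimum and a negative as inconclusive.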